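A quick look at a brain scan's average head motion can suggest that a restless participant lay still. If corrupted frames were deleted first, that average omits the worst movements.

Food microbiologists face something similar when identifying bacteria by the gene gyrB. Many species yield mostly reads from a related gene, parE, so deleting those as off-target undercounts them. Both cleanups selectively remove part of what is being measured.

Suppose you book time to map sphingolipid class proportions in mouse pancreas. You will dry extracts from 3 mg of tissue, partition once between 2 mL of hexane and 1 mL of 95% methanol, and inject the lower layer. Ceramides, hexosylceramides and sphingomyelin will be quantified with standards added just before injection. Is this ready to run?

Your plan describes a whole tissue from one retained layer, and anything resembling the unwanted material may leave with it. The hexane corresponds to the deleted frames or reads. Ceramides are weakly polar enough to enter it, while your other two classes favour methanol, so the ceramide share will read low. Unlike reads, they cannot be restored from a file.

Please change the water content first. Relative to anhydrous methanol, ceramide signal falls by more than half at 5% water and by about a quarter at 2%, with no evident chain-length trend. Use an accurately measured 2%, which already removes most triglycerides and cholesteryl esters while retaining phospholipids and hexosylceramides. Add class-matched standards, including a deuterated ceramide, before extraction so that they correct for the remaining loss. Send us both layers of a pooled sample to confirm that the standards track your lipids.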